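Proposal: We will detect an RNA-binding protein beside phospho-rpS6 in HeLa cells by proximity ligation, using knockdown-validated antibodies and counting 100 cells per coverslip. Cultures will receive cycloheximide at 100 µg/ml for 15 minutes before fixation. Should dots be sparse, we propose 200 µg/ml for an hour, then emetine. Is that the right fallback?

Review: Antibody specificity is the usual objection, but the knockdown validation answers it. My concern is that each fallback treats living cells more roughly just before their normal state is recorded. Cells react to preparation, and the reaction enters the data. In chick retina, cutting corners into a piece tends to launch a wave that suppresses light responses, probably through slight injury. Here the drug is the provocation and ribosome association the function at risk, so escalating could make a real partner seem absent.

Stalling ribosomes does not guarantee that their regulators stay. For the one protein with evidence, both fallbacks reduce dots and induce eIF2α phosphorylation, a marker of initiation arrest, which probably explains the loss. The mild pulse does neither. If dots are sparse, compare that pulse with vehicle alone, and blot sister cultures for phosphorylated and total eIF2α and rpS6, and for your protein. If the drug lowers the signal or raises eIF2α phosphorylation, shorten it, dilute it or omit it.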